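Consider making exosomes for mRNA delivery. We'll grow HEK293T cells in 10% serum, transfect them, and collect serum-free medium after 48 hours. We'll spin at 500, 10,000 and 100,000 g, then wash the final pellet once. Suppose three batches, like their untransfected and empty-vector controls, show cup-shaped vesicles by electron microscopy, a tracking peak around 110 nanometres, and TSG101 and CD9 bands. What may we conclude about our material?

We have three kinds of evidence that support one another. Electron microscopy shows membrane vesicles, which collapse into cups as they dry. Tracking puts the main population in the size range expected for exosomes. The blots add CD9, a vesicle membrane protein, and TSG101, part of the machinery that buds vesicles.

Since the cells grew in serum, we might ask whether leftover lipoproteins could account for our pellet. They would have to survive the medium change in quantity and then sediment twice. But we collected in serum-free medium, leaving only a residue of serum against 48 hours of secretion. Lipoproteins near 110 nanometres are buoyant and tend to float, while the denser HDL particles are only about 10 nanometres across and pellet poorly. The wash further reduces soluble protein. Traces may remain, but they would not explain the vesicles and their markers, so they do not change our reading.

Agreement across three batches shows that the preparation is reproducible, and the matching controls indicate that transfection has not grossly changed vesicle shape, size or these markers.

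We may conclude that we have reproducibly isolated small extracellular vesicles with the characteristic features of exosomes, and that they are suitable to take forward for measuring mRNA loading.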